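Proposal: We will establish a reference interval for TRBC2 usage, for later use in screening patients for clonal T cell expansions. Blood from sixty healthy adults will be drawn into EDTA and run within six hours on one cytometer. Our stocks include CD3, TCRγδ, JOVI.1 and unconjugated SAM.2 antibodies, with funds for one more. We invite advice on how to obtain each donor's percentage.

Review: A reference interval treats the spread between people as biology, yet it also absorbs any variation in how well their cells are detected. A faint stain loses positives into the background, and may lose a different share in each person. Here, indirect SAM.2 staining could miss anything from a few TRBC2+ cells to over a third. Your interval would be too low and too wide, and real expansions could hide inside it.

Anti-TRBC2 reagents cannot be assumed equivalent. Experience differs between laboratories, so spend the spare funds on JX1.1 or KFNM and compare it with SAM.2 on several donors. Pair each with directly conjugated JOVI.1 against TRBC1, making sure that any secondary sees only its own primary, and gate live, single CD3+TCRγδ− lymphocytes. Accept a reagent that gives two distinct clusters, no more than about 3% double negatives, and a TRBC2+ percentage within a few points of the TRBC1-negative percentage. Divide by all αβ T cells, since normalising to single positives leaves bias.

TRBC1 alone is a fallback for healthy cells with two clean peaks, but patients can show spurious dim subsets or tumours lacking both chains. Build the interval with the validated dual stain that they will need.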